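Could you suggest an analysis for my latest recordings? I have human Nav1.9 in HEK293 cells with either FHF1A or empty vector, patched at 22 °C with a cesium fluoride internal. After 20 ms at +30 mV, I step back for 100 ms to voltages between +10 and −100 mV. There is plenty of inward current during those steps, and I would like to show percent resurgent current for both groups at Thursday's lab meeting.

People usually take the step's maximum, sometimes minus the final current, but both choices mislead with Nav1.9. A lasting current, probably window current, builds over tens of milliseconds even with empty vector. It can masquerade as resurgence, and subtracting it shrinks the real signal, which peaks around 2 ms.

Overlay your normalized groups and find the early FHF1A hump. Search from 4 ms, or sooner if vector tails allow, stopping before the slow climb. Divide that leak-subtracted peak by the transient peak near −30 mV and multiply by 100. Show the late current in a separate panel.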